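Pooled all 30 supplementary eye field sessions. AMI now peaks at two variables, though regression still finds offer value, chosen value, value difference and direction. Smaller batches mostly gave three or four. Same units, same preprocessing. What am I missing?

Probably that the AMI peak can undercount variables, especially after pooling, so I wouldn't drop any on that basis. Assuming you're comparing response clusters with variable-based labels, AMI rewards variables that have their own distinct group of cells. Offer value, chosen value and value difference are usually correlated, so their clusters sit close together and can merge, leaving value and direction as the two groups. The chance correction can also penalise an extra variable, even a real one.

Pooling probably adds to the merging. If offer ranges, subjective values or target positions differ between sessions, the same condition means different things in different cells, even with identical preprocessing. Compute values per session, align direction consistently, normalise each cell and use only shared conditions. Pool sessions with similar relative values, then average AMI across pools, weighted by size. Check each animal separately too.

Alternatively, cells may mix the variables, which regression would still detect. Small batches can split such a cloud by chance, and taking the best of many variable sets favours those splits.

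The quickest check is to draw about 100 random subsets from the pool, matched in cell count to the original batches. If they also give three or four, sample size is the explanation. If they give two while the real batches give more, look at session differences. Plot the whole AMI curve with its spread across subsets, because two may be beating three or four by a trivial margin. Keep the range of cluster numbers fixed and use 50 or more restarts.

Then check whether the method could find four at all, since the amount of undercounting depends on the data. Simulate one population with four pure cell classes and another with mixed tuning, using the real conditions, noise, cell count and session variability. If the pure population also peaks at two, AMI can't resolve these variables in this task. If it gives four and the data resemble the mixed population, that supports mixed coding.

Decide how many variables are encoded separately from which best match the clusters. For the count, drop each variable in turn from a cross-validated regression and report its unique contribution, checking first that none is an exact combination of the others. Then report AMI's best subset at each size and which variables recur across pools. Four encoded variables and two separable groups is a perfectly coherent result.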